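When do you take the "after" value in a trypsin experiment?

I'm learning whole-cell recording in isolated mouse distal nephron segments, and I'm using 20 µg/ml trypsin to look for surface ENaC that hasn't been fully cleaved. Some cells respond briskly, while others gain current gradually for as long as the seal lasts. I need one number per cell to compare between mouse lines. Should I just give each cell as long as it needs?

No, read every cell at +3 minutes, and subtract what happens without trypsin over the same interval.

Your gradual responders may not be responding at all. In the late connecting tubule and early collecting duct (CNT/CCD), current increases slowly by itself, so extra waiting adds apparent activation. Real responses usually reach their maximum within 3–5 minutes and then shrink, so waiting shortchanges those cells.

At the rig, guard against carryover by including 2 µg/ml soybean trypsin inhibitor in every bath solution that lacks trypsin. Take 4 µM amiloride off and put it back on a two-minute cycle for the entire recording, making sure your perfusion clears it completely. Each cycle gives you ΔI, the difference between the current just before amiloride returns and the current under block.

Get baseline readings at −3 and −1 minutes. At zero, change to trypsin in both solutions, and carry on beyond 5 minutes so that you see the shape of the response. In separate cells, follow the identical routine with a mock exchange. You need these controls for each segment in each mouse line.

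Your number for each treated cell is then:

Corrected effect = ΔI(+3)/ΔI(−1) − mean of the same ratio in matching mock cells.

Graph both time courses on the same axes, and look for a fast separation. Include the currents in picoamperes, since dividing by a small baseline magnifies noise. Don't pool CNT/CCD with the late distal convoluted and early connecting tubule, where baselines are several times larger. Don't assume failure if wild-type cells barely respond, either.

This schedule reflects one lab's experience, without a direct test against plateau readings. If your pilots peak elsewhere, shift the reading for all groups before collecting data, and recheck it whenever you change protease, concentration, or preparation. What you get is trypsin-activatable current, which cannot be read as a percentage of incompletely cleaved channels.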